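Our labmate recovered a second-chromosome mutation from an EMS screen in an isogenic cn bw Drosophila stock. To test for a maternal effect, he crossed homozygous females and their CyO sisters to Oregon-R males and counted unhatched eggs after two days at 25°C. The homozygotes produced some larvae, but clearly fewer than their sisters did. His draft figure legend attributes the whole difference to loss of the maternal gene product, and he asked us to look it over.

The figure needs unmutagenized cn bw mothers as well. An isogenic stock can be markedly subfertile, and CyO sisters may hatch more eggs simply because recessive background defects are covered. Swapping controls would not suffice, as parent and mutant could lose equal numbers for different reasons.

Repeat all three crosses together, scoring 300 to 400 eggs each. If the controls disagree, staging must decide. Fix brief collections about 50 and 90 minutes after laying, stain at least 150 eggs per cross with DAPI, and assign cycles as 1 + log2(nuclei), using peripheral nuclei beyond cycle 8.

Run an ordinal logistic regression on maternal genotype and collection time, with Holm correction of the three pairwise tests. See where the parent's embryos stall relative to the sisters', perhaps in cycle 1, and run it again without that class in any genotype. Give both results and the shares omitted.

He can claim a maternal effect if the controls become alike and the mutant remains distinct from each. Arrest at the parent's own stage would need outcrossing or a rescuing transgene.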